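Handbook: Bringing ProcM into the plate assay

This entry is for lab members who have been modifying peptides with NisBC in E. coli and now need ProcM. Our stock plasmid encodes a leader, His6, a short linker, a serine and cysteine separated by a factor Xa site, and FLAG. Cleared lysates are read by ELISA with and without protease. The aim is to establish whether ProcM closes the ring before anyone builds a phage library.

A quick leader exchange could lead you to record working ProcM as inactive. Tags belong to the substrate, and a FLAG-bearing core that suits NisBC can give no ring with ProcM, however broad its natural range.

1. Read the whole sequence after the leader, including linkers, and mark dense charge near the ring. In our stock plasmid, acidic FLAG is the main concern.
2. Build the ProcM reporter with its matching leader, His6 and HA. This step matters most, because the more neutral HA can restore cyclization. Run a FLAG version in parallel, expecting that it may fail.
3. Capture through one tag and detect the other. Percent resistance is 100 × digested signal / mock-digested signal. A thioether holds the tags together after digestion, and the ratio allows for differences in yield.
4. Measure background without synthetase and with each ring residue changed to alanine. Also substitute threonine for serine. Dehydrated threonine is less prone to spontaneous closure, so reduced but persistent resistance points to the enzyme.
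5. If you see only background, exchange any remaining charged tags before altering the ring or dropping ProcM. Next, test a natural substrate to check the enzyme itself. Each dehydration removes 18 Da, but cyclization leaves mass unchanged and needs confirmation by fragmentation.
6. Repeat the assay in the display format, joining the precursor through a linker to the C-terminus of pIII. That end stays in the cytoplasm with the enzymes before assembly. Expect Sec-exported N-terminal fusions to fail, probably because export outruns modification or excludes cyclized peptides.

The basis for preferring HA is slim. Charge has not been separated from other sequence effects, no threshold is known, and either dehydration or cyclization could be blocked. FLAG may be acceptable farther from the ring or with another synthetase, so compare tags directly in those cases.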